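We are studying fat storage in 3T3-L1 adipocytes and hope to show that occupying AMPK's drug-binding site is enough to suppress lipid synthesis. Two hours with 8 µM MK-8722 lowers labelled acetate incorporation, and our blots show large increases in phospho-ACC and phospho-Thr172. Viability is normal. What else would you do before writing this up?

I would repeat it with less drug. At 8 µM, MK-8722 may also activate AMPK through mitochondrial stress and rising AMP, even in viable cells. Your Thr172 increase hints at this without proving it.

Test roughly 0.1 to 10 µM for two hours in the same medium, using phenformin as a stress reference. Find the smallest concentration that gives strong ACC and raptor phosphorylation with nearly basal Thr172, then remeasure acetate incorporation there. Expect around 1 µM or less, though adipocytes may differ. Base your claim on the suppression remaining at that dose.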